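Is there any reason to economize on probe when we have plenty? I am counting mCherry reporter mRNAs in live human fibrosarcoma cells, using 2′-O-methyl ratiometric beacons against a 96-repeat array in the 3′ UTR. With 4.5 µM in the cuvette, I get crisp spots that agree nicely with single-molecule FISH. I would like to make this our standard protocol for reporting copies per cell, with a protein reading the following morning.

Yes, because extra probe can give you extra mRNA and protein. Although this chemistry does not recruit RNase H and the sites lie outside the ribosome's path, doses of roughly 1.6 µM and above can increase expression within a day in susceptible lines, including fibrosarcoma cells. Stabilization is the suspected cause, but it is unproven, and some lines show no response. FISH would agree either way because it labels the same altered pool.

Treat this as two questions.

To learn how much probe you need, titrate across 0.05-5 µM and perform coding-region FISH after five hours. Plot the share of FISH spots that have a beacon partner. Two-color FISH on the same transcript tells you the practical ceiling, often around three quarters.

To learn how much your cells tolerate, run quantitative RT-PCR and flow cytometry against a probe-free electroporation, at your counting time and at 24 hours.

Standardize on the smallest dose that reaches the plateau with expression unchanged, trying 0.4-0.8 µM first. Regard your 4.5 µM numbers as possibly high until checked.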